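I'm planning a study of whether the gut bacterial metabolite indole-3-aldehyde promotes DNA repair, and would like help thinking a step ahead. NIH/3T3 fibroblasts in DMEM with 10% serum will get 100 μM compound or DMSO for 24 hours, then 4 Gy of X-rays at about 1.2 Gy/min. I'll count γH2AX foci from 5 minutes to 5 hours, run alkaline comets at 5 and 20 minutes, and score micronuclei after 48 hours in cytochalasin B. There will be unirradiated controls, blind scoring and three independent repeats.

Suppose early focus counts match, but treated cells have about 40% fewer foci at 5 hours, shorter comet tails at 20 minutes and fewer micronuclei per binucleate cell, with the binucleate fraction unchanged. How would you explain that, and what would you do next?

The main alternative to better repair is less damage to begin with. Four grays produces roughly 100–160 double-strand breaks per cell, so early foci will crowd together and matching counts could conceal a difference. However, explaining a 40% drop that way requires the cells to behave as though they had received about 2.4 Gy. Direct scavenging cannot plausibly do that: 100 μM compound intercepts hydroxyl radicals at roughly a million per second, against hundreds of millions per second for cellular constituents. Induced antioxidant defences could contribute, but protection of that size is unlikely.

Timing also matters for the comets. Irradiation takes over three minutes, and many single-strand breaks rejoin within minutes, so your 5-minute sample already includes some repair. Both groups share that delay, and the 20-minute sample remains informative. Alkaline tails mostly report single-strand breaks and alkali-labile sites, so they complement the evidence from foci.

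Finally, pretreatment could shift the cell cycle or suppress division, changing both foci and micronuclei. A large effect is hard to square with matching early counts and an unchanged binucleate fraction, and scoring only binucleate cells controls for failure to divide. Faster γH2AX dephosphorylation alone would not explain the comets or micronuclei.

I would read the combined result as faster repair of radiation-induced breaks, leaving less chromosome damage. Next, confirm equal starting damage with comets from cells irradiated on ice and focus counts at 0.5–1 Gy, then follow double-strand rejoining by neutral comet or pulsed-field electrophoresis, with an EdU profile alongside. Since indole-3-aldehyde is an aryl hydrocarbon receptor ligand, test whether knockout or CH-223191 abolishes the benefit. End-joining and homologous recombination reporters can then identify the pathway, and clonogenic survival with a dose series will show whether the effect is useful and persists at lower concentrations.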